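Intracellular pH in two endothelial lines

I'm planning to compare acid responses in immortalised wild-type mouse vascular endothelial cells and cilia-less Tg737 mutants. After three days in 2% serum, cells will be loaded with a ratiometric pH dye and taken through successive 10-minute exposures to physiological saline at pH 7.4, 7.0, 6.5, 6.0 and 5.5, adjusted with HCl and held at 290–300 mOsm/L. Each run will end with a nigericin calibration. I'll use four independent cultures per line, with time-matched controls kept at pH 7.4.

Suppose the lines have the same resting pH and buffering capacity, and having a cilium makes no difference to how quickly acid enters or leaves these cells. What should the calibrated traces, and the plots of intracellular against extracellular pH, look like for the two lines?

Intracellular pH depends on its starting value, the net movement of acid across the membrane and the cell's buffering capacity. All three are the same in these lines, and ratiometric measurement with nigericin calibration removes differences in dye loading.

Could the acidic saline damage wild-type cilia and conceal a difference? That would matter only if cilia affected acid handling. Here they don't, so a wild-type cell would give the same trace whether it kept its cilium or lost it.

Both lines should therefore start at the same pH and acidify with each downward step, at the same rate and by the same amount. Buffering and acid extrusion will make the inside lag behind the bath and generally stay above it at the acidic steps, without necessarily reaching a plateau in ten minutes. Controls at pH 7.4 should stay roughly flat. The calibrated traces should overlap within culture-to-culture scatter, and the plots of intracellular against extracellular pH should fall on one curve, with the same slope and no offset between lines.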